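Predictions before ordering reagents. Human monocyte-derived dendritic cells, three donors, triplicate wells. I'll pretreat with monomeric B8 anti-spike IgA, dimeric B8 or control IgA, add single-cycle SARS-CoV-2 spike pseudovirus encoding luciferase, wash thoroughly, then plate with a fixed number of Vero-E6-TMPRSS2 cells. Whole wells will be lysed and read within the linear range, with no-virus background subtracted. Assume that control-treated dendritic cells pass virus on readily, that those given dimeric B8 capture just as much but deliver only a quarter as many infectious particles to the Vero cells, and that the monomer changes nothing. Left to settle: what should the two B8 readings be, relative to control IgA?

Lysing whole wells means that the dendritic cells are read along with the Vero cells, so any luciferase they made would count as transfer. To matter, their output would have to be a sizeable fraction of the Vero signal. That requires the pseudovirus to enter their cytoplasm and express its reporter, since merely holding particles doesn't generate new luciferase.

Monocyte-derived dendritic cells bind spike through lectins such as DC-SIGN, but have little ACE2 or TMPRSS2 and support spike-mediated entry poorly. If the vector is lentiviral, their SAMHD1 also restricts reverse transcription. Vero-E6-TMPRSS2 cells support efficient spike-mediated entry, and transfer is assumed to occur readily, so they should supply nearly all the light. Even if dendritic cells contributed an illustrative, constant 2% of the control signal, a true 25% would read as about 26.5%, well within the likely scatter of triplicates.

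The readings should therefore follow the number of infectious particles delivered. The virus is single-cycle, so later spread cannot magnify or erase the difference. Target cell numbers are fixed, background is subtracted and detection is linear. Equal capture doesn't pull the readings together, because particles that are captured but never delivered go essentially unreported.

Normalised to each donor's own control IgA wells, **dimeric B8 should read about 25% of control, and monomeric B8 about 100%.**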